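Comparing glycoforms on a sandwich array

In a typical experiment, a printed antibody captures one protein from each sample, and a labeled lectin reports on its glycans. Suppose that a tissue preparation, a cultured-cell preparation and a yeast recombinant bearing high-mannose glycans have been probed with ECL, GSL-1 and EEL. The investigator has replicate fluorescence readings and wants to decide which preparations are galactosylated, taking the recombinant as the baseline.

The proposed baseline was chosen for its structure, without regard to its measured binding. Yeast protein showing only high-mannose glycans can bind all three lectins, and its ECL and GSL-1 signals can exceed those of a galactosylated form. A cutoff based on it may therefore reject true positives. Mannose cross-reactivity is a plausible but unproven explanation. Laboratories report mixed results, so test your own recombinant against buffer-only spots with each lectin.

A better control comes from the test protein itself. Digest it with β1-4-galactosidase for ECL, or with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative when the ligands are N-linked. Include a mock digest, verify removal independently, and confirm equal capture with an antibody probe. Compare dilutions where signal still rises with input.

For each lectin, the cutoff is the mean plus three standard deviations of replicate digested wells. A positive must exceed it and lose signal on digestion. Assign galactose only when galactosidase sensitivity or mass spectrometry supports it, especially if the sample also binds the mannose probe microvirin.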